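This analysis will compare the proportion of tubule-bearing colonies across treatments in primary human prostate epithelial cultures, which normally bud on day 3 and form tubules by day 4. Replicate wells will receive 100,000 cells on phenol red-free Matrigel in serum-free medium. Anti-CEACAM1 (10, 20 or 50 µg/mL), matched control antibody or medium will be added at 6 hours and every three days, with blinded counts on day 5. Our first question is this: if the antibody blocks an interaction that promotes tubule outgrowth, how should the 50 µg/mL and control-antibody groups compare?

The final proportion begins with cells that settle on Matrigel, gather into colonies, bud and extend tubules. The first place material could be lost is attachment and aggregation. An antibody against an adhesion molecule might detach cells or split colonies, changing the denominator. Addition at 6 hours, however, allows initial attachment, which depends mainly on integrins, and cadherins also hold these cells together. To conceal inhibition, the antibody would have to remove a large share of tubule-free colonies selectively, and nothing here suggests that. Total colony counts, already needed for the proportion, would reveal such a loss.

The colonies must next encounter active antibody when outgrowth begins. Some antibody will enter the gel and some will be internalised, but 50 µg/mL is roughly 330 nM, or 2 × 10¹⁴ molecules per millilitre. Even a generous million binding sites per seeded cell amounts to only 10¹¹ sites, so depletion is unlikely. IgG diffuses through Matrigel, arrives before compact colonies have formed, and is renewed at about the time of budding.

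Each colony then remains rounded, stalls as a bud or forms a tubule. Stalled colonies stay in the denominator while dropping out of the numerator, which is the intended signal. Some might merely be delayed and catch up, but day 5 is only a day after tubules normally appear, so the block would have to be slight for the difference to vanish. Controls, meanwhile, have had enough time to form tubules, and the matched antibody accounts for general effects of adding immunoglobulin.

The 50 µg/mL group should therefore have a lower proportion of tubule-bearing colonies on day 5 than the control-antibody group, with more rounded or bud-stage colonies. Control-antibody wells should resemble medium alone. The reduction need not be complete, since other interactions may support some outgrowth.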